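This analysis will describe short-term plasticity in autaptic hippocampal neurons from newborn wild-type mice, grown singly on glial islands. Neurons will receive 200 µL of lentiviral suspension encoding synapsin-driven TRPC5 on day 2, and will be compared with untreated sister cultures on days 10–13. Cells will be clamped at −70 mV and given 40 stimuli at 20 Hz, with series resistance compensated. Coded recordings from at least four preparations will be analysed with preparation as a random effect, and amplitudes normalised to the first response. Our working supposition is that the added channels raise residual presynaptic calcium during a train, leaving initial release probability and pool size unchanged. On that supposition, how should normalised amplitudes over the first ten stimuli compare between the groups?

Let's start with the first response. With initial release probability and pool size unchanged, both groups release the same fraction of their vesicles, and we set both amplitudes to one. At 20 Hz, the next stimulus comes 50 ms later, so residual calcium can accumulate. Extra calcium should raise release from the remaining vesicles and can speed replenishment.

Could faster depletion cancel that gain? It could shrink it later in the train, especially in cells with high release probability, but facilitation acts first, and calcium-dependent refilling partly offsets the loss.

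We should also ask whether transduction or extra membrane protein changes plasticity by itself, since the controls are untreated. To overturn our prediction, that would have to produce an opposing effect as large as the calcium effect. Lentiviral expression is generally well tolerated, we record at least eight days later, and our supposition already fixes the two main baseline determinants of depression. A control vector would strengthen attribution, but its absence gives us little reason to expect a different curve.

So we expect TRPC5 neurons to show higher normalised amplitudes after the first stimulus, with the gap developing over the next few responses. Controls will typically depress, while TRPC5 neurons should depress less or facilitate above one.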